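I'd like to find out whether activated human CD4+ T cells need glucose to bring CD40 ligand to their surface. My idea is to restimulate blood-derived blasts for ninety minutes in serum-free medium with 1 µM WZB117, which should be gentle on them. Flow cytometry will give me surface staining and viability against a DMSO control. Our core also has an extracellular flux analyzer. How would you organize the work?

Book the analyzer before the cytometer. Under conditions like yours, 1 µM WZB117 already cuts oxygen consumption, whereas a full glycolytic block takes 100 µM. Dimmer staining in perfectly viable cells might thus come from weaker respiration. Not every lab sees the same response, so establish yours.

Plate the blasts in flux medium with 1 mM glutamine, leaving out serum, glucose and bicarbonate. After baseline readings, inject DMSO or drug at 1, 5, 12.5, 25, 50 and 100 µM, one condition per well. Watch oxygen consumption for 24 minutes. This is the most telling interval, because there is no glucose import to block yet. Next bring glucose to 1 g/L and measure the jump in acidification, then confirm it is glycolytic with 2-deoxyglucose at 4.5 g/L.

An undiminished jump means that dose cannot test dependence on glycolysis. Carry a dose forward only if it removes most of the jump, keeps cells alive, and leaves oxygen consumption level with time-matched DMSO before glucose and no lower after. Recheck at ninety minutes. If nothing qualifies, try staining after glucose withdrawal and add-back.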